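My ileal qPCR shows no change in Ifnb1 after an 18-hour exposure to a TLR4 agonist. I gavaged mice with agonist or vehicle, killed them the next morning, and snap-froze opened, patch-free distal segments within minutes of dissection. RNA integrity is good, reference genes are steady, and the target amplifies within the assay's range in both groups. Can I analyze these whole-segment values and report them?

Yes, the standard analysis fits. A flat ileal result can mislead when tissue has spent the night in culture, because villi fall into the medium and may take the responding cells with them. That material then needs its own RNA extraction. Your 18 hours passed inside the animal, however, and you froze the segments at dissection. The villi went into the homogenizer with the wall, and there is no culture medium to recover them from.

For each mouse, subtract the reference Cq from the Ifnb1 Cq to get ΔCq. Subtract the vehicle group's mean ΔCq from the treated group's mean to get ΔΔCq, and express the fold change as 2^−ΔΔCq. Run the statistics on ΔCq values, with each animal as one replicate. Using patch-free segments throughout has already kept the groups anatomically comparable.

Report that you detected no change in whole patch-free distal ileum at 18 hours, and give the confidence interval so that readers can see how large an effect remains plausible. The conclusion applies to that tissue and time.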